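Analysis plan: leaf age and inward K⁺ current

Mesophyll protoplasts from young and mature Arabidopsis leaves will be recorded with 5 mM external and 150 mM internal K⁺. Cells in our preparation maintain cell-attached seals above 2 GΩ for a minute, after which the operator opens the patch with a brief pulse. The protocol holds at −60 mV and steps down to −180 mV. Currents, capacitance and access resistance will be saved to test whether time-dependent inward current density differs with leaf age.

A stable gigaseal is present before the patch is opened, and that order of events supports the planned hold. Sustained negative voltage is a hazard for Arabidopsis leaf protoplasts that enter whole-cell mode while still loosely sealed. In those cells, inward current often builds until the recording is lost, which justifies letting them settle at 0 mV. Our cells seal first, so we will retain −60 mV.

After break-in, we will allow equilibration with the pipette solution and make the usual checks of baseline current and access resistance. The same acceptance criteria, fixed in advance, will apply to both leaf ages. Voltages will be corrected for the liquid junction potential and any appreciable series resistance error.

For each step, we will subtract the instantaneous current, measured just after the capacitive transient, from the steady-state current. Dividing by capacitance will give the time-dependent current density. Young and mature leaves will be compared at matched voltages, with cells grouped by protoplast preparation, and differences will be reported with confidence intervals.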